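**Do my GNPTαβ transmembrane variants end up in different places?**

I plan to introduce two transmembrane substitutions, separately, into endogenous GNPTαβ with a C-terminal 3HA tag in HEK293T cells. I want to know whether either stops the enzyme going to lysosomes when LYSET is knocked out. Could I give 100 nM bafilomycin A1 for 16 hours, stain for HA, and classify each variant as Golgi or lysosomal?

Those images arise from protein that survives and accumulates during 16 hours of drug treatment, so they need not show where it normally gets degraded. Even unmutated GNPTαβ can stain in the Golgi under those conditions without LYSET. That comes from one cell line, SKMEL30, without quantification, so check it by including the unmutated enzyme. The danger is calling a variant retained when it normally reaches lysosomes.

Base the comparison on cells that never receive bafilomycin, testing each version with and without LYSET.

1. Blot untreated lysates for HA and take long exposures. Look for bands at 15–20 kDa that are stronger without LYSET. They are probably digestion products, though they won't tell you where they were made.

2. Purify lysosomes from untreated cells. Feed dextran-coated magnetite for 24 hours, chase for 24 hours, and collect the lysosomes magnetically. Blot for precursor, mature enzyme and fragments. With unmutated GNPTαβ, LYSET loss increases both cleaved and uncleaved protein in HEK293T lysosomes, and fragments appear there too. That is your positive control.

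3. In parallel, give E64d, leupeptin and pepstatin A for 24 hours before both isolation and staining. This matters especially for an apparently retained variant, because digestion can leave too little in lysosomes to detect. Keep using untreated cells for the fragment search.

4. Stain untreated, protease-inhibited and bafilomycin-treated cells with Golgi and lysosomal markers. Include wild-type and GNPTαβ-knockout cells, since antibody background near the Golgi could pass for retention.

Lysosomal staining under both treatments supports delivery. If the protease inhibitors show lysosomes and bafilomycin shows Golgi, believe the protease inhibitors. If neither shows lysosomes, go by the fractions. Call a variant delivered when LYSET loss adds protein or fragments to its lysosomes in either arm, and otherwise leave its destination unassigned.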